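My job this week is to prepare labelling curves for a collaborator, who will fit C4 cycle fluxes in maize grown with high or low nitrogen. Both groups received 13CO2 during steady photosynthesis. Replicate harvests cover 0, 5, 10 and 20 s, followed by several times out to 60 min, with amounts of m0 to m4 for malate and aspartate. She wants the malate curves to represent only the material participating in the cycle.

I should size the active pool against early aspartate labelling, separately for each nitrogen treatment. Using individual 0–20 s samples, I'll fit unlabelled malate (m0, %) = a + b × unlabelled aspartate (m0, %). Then 100 − a is the percentage active. Aspartate suits this because nearly all of it cycles, though I am assuming active malate labels about as quickly.

For total malate T, I'll remove T × a/100 from the m0 amount, keep m1–m4 as they are, and recompute the percentages.

Subtracting only what stays unlabelled at an hour would leave any slowly labelling, non-photosynthetic malate in her curves. That sets an upper bound on the pool and can make its turnover look sluggish.

Corrected m0 should near zero around two minutes. Later negative values are expected as slower pools label, so I'll exclude those points from her fit. Early agreement with aspartate proves nothing, since I built it in.

This may not hold everywhere, given uneven results elsewhere. I'll compare both corrections in each treatment to see whether the choice matters here.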